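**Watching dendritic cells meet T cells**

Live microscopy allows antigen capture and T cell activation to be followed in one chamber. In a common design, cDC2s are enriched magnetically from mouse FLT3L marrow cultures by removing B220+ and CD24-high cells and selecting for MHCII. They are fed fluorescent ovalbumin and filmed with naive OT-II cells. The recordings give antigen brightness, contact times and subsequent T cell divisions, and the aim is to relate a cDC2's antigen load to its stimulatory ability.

Such a comparison assumes that bright and dim cells are the same cell type. Magnetic enrichment, like a conventional cytometry gate, retains MHCII-high precursors of the DC lineage, which can form around half of the apparent cDC2s. These CD115+ CX3CR1+ cells accumulate much more ovalbumin than cDC2s but are poor stimulators. An observer who follows the brightest cells will therefore tend to follow precursors, and may wrongly infer that a heavy antigen load impairs priming.

Identity must be settled before filming. Stain the enriched cells in the cold to protect CD115, and gate live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets. Using fluorescence-minus-one controls, sort the CD115− CX3CR1− fraction into immature CD83− and mature CD83+ cDC2s. Place double-positive cells in a third chamber, and relate load to response within each population.

Functional cDC2s should look comparatively dim, cluster and extend dendrites overnight, and induce vigorous division. Score cell death too, as precursors persist poorly alongside T cells. Their abundance has been characterised only narrowly, so count them in each preparation.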